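A measurement that rises with an incidental trait flatters whoever has more of that trait. In visual search tests, people are scored on learning to disregard a location where distractions often appear. Highly distractible people have more room to improve, so researchers must measure distractibility separately before crediting anything to learning.

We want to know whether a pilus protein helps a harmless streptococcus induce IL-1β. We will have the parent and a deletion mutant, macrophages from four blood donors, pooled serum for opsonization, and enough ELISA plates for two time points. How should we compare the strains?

Here too, the readout could reward something extra:

- The learning score corresponds to IL-1β release.
- True learning corresponds to induction per bacterium.
- Distractibility corresponds to readiness to be ingested.

A mutant taken up more avidly might look fully potent, hiding the protein's role. The match is imperfect, however, because IL-1β doesn't always follow uptake. We must test that link before correcting for it.

Equal bacteria per well need not mean equal bacteria inside. Measure each strain's uptake and release with and without opsonization, which can itself lower IL-1β. Plate washed, lysed cells after 30 minutes of ingestion and an hour of antibiotics. Then repeat with cytochalasin D, confirming that it excludes both strains. Equal release despite greater mutant uptake suggests masking if this block reduces release, but not if release is unaffected.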